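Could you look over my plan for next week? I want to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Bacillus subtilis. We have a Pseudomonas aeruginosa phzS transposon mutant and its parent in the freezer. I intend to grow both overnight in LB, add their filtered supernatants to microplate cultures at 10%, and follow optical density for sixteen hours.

Overnight supernatant from a phzS mutant may hold hardly any 5MPCA, despite what the pathway suggests. Your plate could therefore miss real sensitivity or register unrelated inhibitors.

I would put phzA-G, phzM and phzS with a frameshift at nucleotide 998 on a constitutive, low- to medium-copy plasmid in E. coli K-12. Copy that allele, since leaving the gene out is untested. Prepare empty-vector, phzA-G-only and intact-pathway strains too.

Grow them overnight in shaken LB at 30 °C. Yield drops without selection, so retain the antibiotic if your Bacillus tolerates it, and equalize carryover. Spin for five minutes at 7,000 × g and filter at 0.22 µm.

Other groups have had mixed outcomes, so look for m/z 239.0815 by positive-mode LC-MS, including a sample from your mutant.

Check what dithiothreitol alone does to Bacillus, then add it freshly at 5 mM to all filtrates to boost activity. Your 10% dose is probably too weak. Begin undiluted, halve stepwise and aerate well. Credit inhibition beyond the controls to the mixture of 5MPCA and its derivatives.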